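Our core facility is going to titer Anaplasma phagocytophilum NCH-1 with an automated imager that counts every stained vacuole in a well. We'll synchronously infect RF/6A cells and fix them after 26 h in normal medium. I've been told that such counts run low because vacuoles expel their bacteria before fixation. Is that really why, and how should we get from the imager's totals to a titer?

Yes, that cause is established for this strain and host. Exocytosis starts near 18 h, so any instrument records:

Count = original vacuoles − emptied vacuoles + secondary vacuoles.

Losses outweigh gains, leaving roughly a quarter of the release-blocked count at 26 h. The count equals the original number when both later terms are zero. Achieve that by adding 105 µM chloramphenicol at 16 h and keeping it present through fixation. Then, using dilutions where totals track input, calculate units/mL as the whole-well count × fold dilution ÷ inoculum volume in mL.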